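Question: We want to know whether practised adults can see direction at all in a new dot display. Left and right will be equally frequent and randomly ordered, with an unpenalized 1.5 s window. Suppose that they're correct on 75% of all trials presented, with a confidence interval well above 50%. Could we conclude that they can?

Best answer: A familiar time limit can alter how people decide. Even without penalties, they may rarely miss a trial while their accuracy fades to roughly chance at the deadline, probably because they demand less evidence as it approaches. Evidence across labs is mixed, so anyone interpreting late accuracy should check for this.

It may well happen in your task, but you're asking only whether overall performance beats chance. With balanced, random directions, uninformed answers average 50% correct whenever they're made, so hurried guesses can't create your result. Run your usual test of participants' overall accuracy against 50%, and conclude that the direction is visible.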